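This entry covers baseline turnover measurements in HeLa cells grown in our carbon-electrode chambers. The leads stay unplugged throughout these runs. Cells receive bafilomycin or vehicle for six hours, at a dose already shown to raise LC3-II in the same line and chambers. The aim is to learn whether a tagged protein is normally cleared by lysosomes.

Most people would simply compare drug with vehicle, and here that is correct.

1. Accept the existing dose check. Electrical stimulation may erase signs of a bafilomycin block and calls for separate validation, but unplugged chambers deliver no stimulation.
2. Harvest both groups at six hours, so that exposure times match.
3. Blot the target and LC3-II, normalizing both to correct for loading.
4. Compare independent repeats. If both rise with the drug, lysosomal clearance is supported, because blocking a disposal route lets its substrates accumulate.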